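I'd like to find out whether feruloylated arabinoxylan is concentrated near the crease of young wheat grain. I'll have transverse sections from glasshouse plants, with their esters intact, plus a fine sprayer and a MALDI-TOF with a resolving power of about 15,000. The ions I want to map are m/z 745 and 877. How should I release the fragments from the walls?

Before choosing a digest, notice that your only evidence of identity will be position along one axis. Unlike molecules can arrive at the same position, and all get the expected name. On native gels, for instance, a single folded strand of guanine-rich DNA can travel alongside assemblies of several strands and be taken for one of them.

In your spectra, a pentose plus an acetyl weighs just two daltons less than a feruloyl group. Young wheat arabinoxylan is heavily acetylated, so xylanase alone gives strong ions at 743 and 875, whose M+2 isotopes bury your weak targets. A bright crease might then reflect acetylation, and you would credit it to ferulate.

Release the fragments with GH11 xylanase, at about 5 U/mL, together with an acetylxylan esterase such as a CE6 enzyme. Test the esterase on a feruloylated standard, and don't substitute alkali, which strips ferulate too. Desalt the enzymes into water, spray 0.3 µL/mm², and incubate for three hours at 40 °C in saturated humidity. Map 745 and 877 once 743 and 875 have gone.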